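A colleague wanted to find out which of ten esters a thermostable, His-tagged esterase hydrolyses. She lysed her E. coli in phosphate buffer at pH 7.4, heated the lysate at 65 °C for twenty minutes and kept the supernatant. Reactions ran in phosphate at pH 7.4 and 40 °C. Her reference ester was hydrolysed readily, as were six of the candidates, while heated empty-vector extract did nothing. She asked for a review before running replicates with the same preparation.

The preparation suits the job, and she should go ahead. Heat enrichment deserves suspicion when protein prepared near neutrality is later moved into an acidic assay. It can then precipitate despite having survived the heat, so that real substrates are scored as inactive. The evidence for that is limited to one enzyme, but in such a setting an unheated affinity purification, eluted at pH 7.4 and acidified at reaction assembly, would be the safer choice.

Her enzyme was heated at pH 7.4 and assayed at pH 7.4 in the same kind of buffer. It never meets the drop in pH that causes the concern. Turnover of the reference ester shows that active enzyme is present, and the empty-vector control shows that surviving host proteins do not explain the products. Repurifying on resin would cost time for little benefit.

She can run the replicates with both controls, including the routine check of spinning an incubated aliquot and comparing supernatant with pellet on a gel. The four remaining esters can be reported as showing no detectable hydrolysis under these conditions.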